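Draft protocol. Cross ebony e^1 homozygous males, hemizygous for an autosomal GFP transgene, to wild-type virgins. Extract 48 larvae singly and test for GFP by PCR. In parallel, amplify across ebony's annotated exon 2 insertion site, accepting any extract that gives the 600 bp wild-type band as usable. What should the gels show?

Comments. One reaction spans a lesion known only from its annotation, and such reactions can make mutant copies look normal. Some e^1 stocks give a wild-type-sized band here, for unknown reasons. Reports are mixed, so anyone genotyping ebony should check dark adults or use the roughly 500 bp e^11 deletion.

That error matters only when the band must distinguish alleles. Here it merely shows that DNA amplifies, and every larva has a wild-type copy from its mother. Whatever e^1 contributes, the answer is unchanged.

1. Run both reactions as drafted, with water controls.
2. Expect 600 bp from every usable extract, and repeat any failures.
3. Expect GFP in about half of the usable extracts.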